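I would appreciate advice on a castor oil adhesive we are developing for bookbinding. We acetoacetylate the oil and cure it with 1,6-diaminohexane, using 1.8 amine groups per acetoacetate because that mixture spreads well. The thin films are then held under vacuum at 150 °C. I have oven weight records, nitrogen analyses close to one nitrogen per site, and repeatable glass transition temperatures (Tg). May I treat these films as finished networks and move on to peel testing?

Yes, provided your records show that the mass has stopped changing.

Your choice of diamine settles the main concern. An overfeed causes trouble when the unattached end can fold onto its own enamine and form a favorable ring. This is the likely behavior of 1,3-diaminopropane, whose six-membered aminal stays through stripping and contributes no crosslink. In that system, extra feed can depress Tg behind a reassuring nitrogen figure. Your six-carbon spacer would require a nine-membered ring, since ring size is the spacer plus three, and such rings are difficult to close. Transamination should instead turn your pendant groups into bridges as free diamine evaporates, placing you on the Tg plateau.

Follow the routine plan:

1. Keep the feed at 1.8 if it helps spreading.
2. Strip each batch to constant weight.
3. Confirm cure from the enamine infrared bands near 1649 and 1597 cm⁻¹ and a Tg that holds on reheating.
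4. Begin the peel tests, using your normal swelling or modulus measurement if you need to quote crosslink density.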